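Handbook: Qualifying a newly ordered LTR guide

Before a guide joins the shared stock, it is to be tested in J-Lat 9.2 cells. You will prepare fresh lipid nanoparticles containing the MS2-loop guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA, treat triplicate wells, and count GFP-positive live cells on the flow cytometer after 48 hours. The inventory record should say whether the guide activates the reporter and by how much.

A quick test with equal RNA masses and an untreated reference could put a dead guide into the inventory, or make a weak one look strong. In J-Lat cells, an excess of MPH can produce GFP without a guide directed at the reporter. Steps 1 and 2 are the main protection against that error.

1. Combine 12 µg of dCas9-VP64 mRNA, 93.75 ng of MPH mRNA and 15 µg of guide, or scale these together. This gives our starting mass ratio of 0.8 : 0.00625 : 1, with 160-fold less MPH per guide than an equal mix. Predilute the MPH stock so that you can pipette it accurately.

2. In the same session, make a twin preparation with a scrambled guide bearing MS2 loops. There is no established figure for the background, so this preparation has to measure it.

3. Treat triplicates with each preparation at the same RNA dose, and leave three wells untreated. Unequal doses would confound the comparison between guides.

4. Read all nine wells with one gate, and compare scrambled with untreated first. If they agree, the mix adds little background and you can go to step 7.

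5. If scrambled is higher, encapsulate each RNA separately and make a dilution series of MPH only. Run both guides at every point, because you need to see whether real activation survives as background falls. Diluting the finished mix cannot correct its ratio.

6. Co-encapsulate at a ratio that leaves good targeted activation and little background, then titrate the overall dose. If less MPH does not help, investigate the amount of RNA, the particles and the scrambled sequence as other possible sources.

7. Record the ratio, the dose and the candidate's GFP percentage minus the scrambled percentage. Add the guide to the shared stock if it clearly exceeds its twin, and otherwise leave it out.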